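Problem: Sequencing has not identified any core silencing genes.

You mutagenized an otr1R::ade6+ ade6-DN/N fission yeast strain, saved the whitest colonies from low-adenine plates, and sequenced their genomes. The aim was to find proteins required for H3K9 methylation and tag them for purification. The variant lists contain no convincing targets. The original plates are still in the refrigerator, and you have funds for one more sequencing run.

Return to the plates and collect pink colonies before sequencing again. Restreak them for four days at 30 °C next to the parent and a clr4∆ strain with ade6-DN/N, and keep those resembling clr4∆.

Your first selection probably excluded the mutants you need. The familiar whitish appearance of clr4∆ belongs to ade6-m210 strains. In your background, cells lacking all H3K9 methylation remain pink. Whiter isolates can have defects in Hsp90, Mas5 or RNA polymerase II transcription, or a silenced pigment gene, so deeper sequencing of them is unlikely to supply your targets. Not all groups see this color pattern, so let the control streaks confirm it first.

Move markedly slow or temperature-sensitive isolates down the queue. Avoid ranking by growth without adenine, which favors chaperone mutants. Next, measure tlh or cenH RNA, which rises strongly in general heterochromatin mutants but stays largely silent in RNAi mutants. Spend the run on isolates whose H3K9me2, relative to act1, is at background at both dg and tlh.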